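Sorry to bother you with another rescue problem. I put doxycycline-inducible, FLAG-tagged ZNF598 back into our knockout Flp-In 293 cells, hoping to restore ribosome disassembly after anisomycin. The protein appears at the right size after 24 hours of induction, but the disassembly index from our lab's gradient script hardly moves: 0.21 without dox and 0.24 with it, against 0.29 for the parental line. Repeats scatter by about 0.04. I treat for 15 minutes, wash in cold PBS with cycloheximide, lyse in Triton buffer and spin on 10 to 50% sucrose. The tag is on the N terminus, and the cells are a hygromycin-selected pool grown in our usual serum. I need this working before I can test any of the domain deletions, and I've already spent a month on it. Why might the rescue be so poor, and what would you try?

Your rescue may be fine, because the assay can't currently tell you. The whole window is 0.08 and repeats scatter by 0.04, so 0.24 is compatible with either no rescue or a nearly complete one. I'd consider these causes, in order:

1. The index may mostly measure something independent of ZNF598. Check what the script integrates. If it counts halfmer shoulders, take them out, because anisomycin can produce those even in knockouts. Rescore your traces for polysome loss and 60S and 80S gain, as fractions of total ribosomal area against matched untreated samples. Rescue should enlarge all three changes, but they may be small in 293 cells, so use only those that separate parental from knockout clearly beyond your scatter. To widen the window, compare parental and knockout at 0.2, 0.5 and 2 µM for 15 and 30 minutes, since high doses freeze ribosomes before they collide.

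2. Your uninduced cells may already be partly rescued. Ordinary serum can contain tetracyclines, and a little ligase can go a long way. Blot with anti-ZNF598 alongside the parental line and the original knockout, use that knockout as your baseline, and move to tetracycline-free serum.

3. Expression may be patchy or at the wrong level. FLAG staining will show whether only part of the pool responds. Titrate dox from 1 to 1,000 ng/mL for 24 to 48 hours, aiming near the endogenous level, and pick clones only if staining is uneven.

4. The construct may be faulty. N-terminal tags are generally tolerated, so I'd sequence the plasmid and move the tag only if the functional test below fails.

The quickest way to separate these is one blot for eS10 ubiquitination. Run parental, original knockout, uninduced and induced cells, each with and without 15 minutes of 0.5 µM anisomycin, and put 10 to 20 mM fresh NEM in the lysis buffer to preserve the modification. If induction restores the band, the ligase works. If the band is already there without dox, you have leak.

For the deletions, I'd use that blot plus a dual-fluorescence poly(A) reporter, with a RING mutant as the negative control, and save gradients for the interesting ones. You can start cloning them now.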